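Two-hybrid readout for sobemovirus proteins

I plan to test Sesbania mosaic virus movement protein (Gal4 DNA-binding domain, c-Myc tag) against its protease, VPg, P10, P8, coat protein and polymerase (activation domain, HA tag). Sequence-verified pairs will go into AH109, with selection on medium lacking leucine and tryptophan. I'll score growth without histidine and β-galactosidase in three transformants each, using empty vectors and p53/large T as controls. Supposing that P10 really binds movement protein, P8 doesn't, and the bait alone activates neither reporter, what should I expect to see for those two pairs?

Let's start with what each plate tells us. Medium lacking leucine and tryptophan selects only for the two plasmids, so both pairs should grow there. To switch on HIS3 and lacZ, the prey has to bring the activation domain to the movement protein sitting on the promoter. We are given that the bait cannot activate either reporter alone.

We should then ask whether a fusion might be poorly expressed, since p53/large T says nothing about our viral proteins. For P8, that would give the same negative we already expect. For P10, the bait or prey would have to be so scarce that a real interaction fell below the threshold of a sensitive growth reporter. Two-hybrid assays often work with fusions that are barely visible on a blot, and a small protein attached to the activation domain gives us no particular reason to expect such a severe loss. If P10 scores positive, we also know that the shared bait is functional. Anti-Myc and anti-HA blots would help us defend an unknown negative, but this possibility doesn't change our prediction.

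We might also see a little background growth, because HIS3 can leak and a heavy inoculum carries over histidine. That would have to resemble sustained colony growth to confuse us, and it would not turn on lacZ. Our empty-vector pairs show us where that background lies.

So for movement protein with P10, we expect all three transformants to grow without histidine and give β-galactosidase activity, blue in an X-gal filter assay, though not necessarily as strongly as p53/large T. With P8, we expect healthy growth on the plasmid-selection plate, but no meaningful growth without histidine and β-galactosidase at the empty-vector level.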